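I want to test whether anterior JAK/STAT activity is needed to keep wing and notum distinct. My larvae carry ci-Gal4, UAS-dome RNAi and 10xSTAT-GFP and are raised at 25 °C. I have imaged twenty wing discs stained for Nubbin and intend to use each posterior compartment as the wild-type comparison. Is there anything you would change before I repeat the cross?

Repeat it with dominant-negative Dome, and compare each compartment with the same region in separate driver-only discs. The pathway normally curbs upd expression, so your RNAi makes the anterior a stronger source of ligand. Posterior cells still have receptors and become hyperactive, which can lower mirror and induce ectopic Nubbin. Calling them wild type would conceal that and overstate the anterior loss. The truncated receptor catches Upd where it is made, giving you a local, though possibly gentler, block.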